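Anything applied to living tissue to measure it may also change it, without visible harm.

For example, proteins expressed to light up the lipid PI3P also withhold it from the cell, dispersing a compartment that recycles membrane cargo. Even dimly labelled cells are affected, so the undisturbed arrangement is best seen in cells without the probe.

Similarly, MitoTracker Red can lengthen the apparent outline of plant mitochondria, possibly through voltage changes or stray binding. Comparing one stained plant with another cannot uncover this. Native length has to come from unstained plants carrying a genetic marker.

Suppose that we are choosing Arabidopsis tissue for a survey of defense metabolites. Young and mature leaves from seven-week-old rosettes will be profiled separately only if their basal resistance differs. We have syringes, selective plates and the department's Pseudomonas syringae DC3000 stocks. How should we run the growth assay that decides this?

Here bacteria are the label, and resistance is the native state. Wild-type DC3000 perturbs that state with coronatine, so it could make unlike tissues seem alike and cost us the survey's most useful contrast. A bacteria-free leaf gives no growth readout, so our reference must be a less intrusive strain.

Young leaves can support more growth of a coronatine-deficient mutant despite equal wild-type counts, probably because coronatine suppresses salicylic acid defenses. Results elsewhere are mixed, so check locally:

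1. Infiltrate an existing mutant and its parent separately into both ages, at OD600 0.0002 in 10 mM MgCl₂.
2. Confirm that day-zero counts agree.
3. At 48 hours, collect eight four-disc samples per age and strain, in three independent experiments.
4. Profile the ages separately if mutant growth differs, even when wild-type growth does not.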